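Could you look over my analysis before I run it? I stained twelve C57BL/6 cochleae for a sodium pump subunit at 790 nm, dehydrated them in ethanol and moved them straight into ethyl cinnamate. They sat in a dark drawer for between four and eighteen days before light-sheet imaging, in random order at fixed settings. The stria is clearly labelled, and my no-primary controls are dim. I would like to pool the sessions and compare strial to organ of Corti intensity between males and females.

Your cochleae went directly from ethanol into ethyl cinnamate, and that makes pooling reasonable. An eighteen-day wait would matter in dibenzyl ether, where the stria acquires nonspecific 647 nm and especially 790 nm fluorescence after a week or two, even while the dye survives. Samples in that solvent need imaging within a week. Yours never entered it, and in ethyl cinnamate both signal and background hold steady for several weeks. More pigment remains, but you can evidently see your target.

Go ahead with the ordinary analysis. Code the files so that you are blind to sex, and outline the stria and organ of Corti at matching positions along each spiral. Take the mean intensity of each region, subtract background in the same way throughout, and divide the strial value by the organ of Corti value. If any mouse contributed both ears, average them, then compare the sexes with the animal as the unit. Report the dim controls alongside the result. You have no reason to discard the later sessions or correct for storage time.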